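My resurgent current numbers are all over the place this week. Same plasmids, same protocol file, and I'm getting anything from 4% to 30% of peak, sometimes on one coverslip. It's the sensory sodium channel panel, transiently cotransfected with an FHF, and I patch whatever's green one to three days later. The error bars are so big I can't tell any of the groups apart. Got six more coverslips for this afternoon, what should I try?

My best bet is uneven FHF expression, since green doesn't guarantee FHF and levels change over three days. This afternoon, use one transfection age, pick moderately green cells, and alternate three coverslips of your strongest channel and FHF pairing with three controls, if available.

Run the protocol at a fixed time, say five minutes after break-in, because gating drifts with dialysis. Small peaks also make noisy ratios, so require a gigaseal, a peak above roughly 500 pA, and series resistance under 5 MΩ, compensated about 80%.

First, plot this week's percentages against day, recording time and peak size to see which matters. For any Nav1.9 cells, check that you're measuring the early hump just after the tail, without subtracting the late plateau. That plateau, probably window current, needs no FHF and can inflate a whole-step maximum. If you're using ND7/23 cells with resistant channels, check the TTX too.

If the scatter persists, put FHF and GFP on one IRES plasmid and use stable channel lines.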